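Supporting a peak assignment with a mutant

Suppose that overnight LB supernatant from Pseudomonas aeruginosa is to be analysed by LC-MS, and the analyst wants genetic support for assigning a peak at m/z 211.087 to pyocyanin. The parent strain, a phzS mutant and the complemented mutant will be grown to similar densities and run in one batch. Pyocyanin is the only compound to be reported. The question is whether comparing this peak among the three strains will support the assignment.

Rejecting this design because phzS mutants can be poor sources of 5MPCA would discard a sound control. That concern applies when the mutant is expected to supply the precursor. In at least one P. aeruginosa strain, it leaves very little 5MPCA in overnight LB supernatant. Work needing that compound should start from E. coli expressing phzA-G, phzM and a late-frameshifted phzS. Because accumulation differs from one laboratory to another, such work also requires checking either filtrate by LC-MS.

The present analysis asks only whether the product disappears. PhzS converts 5MPCA to pyocyanin, so the mutant should lose the pyocyanin peak whether or not any precursor remains in the medium. No part of the argument depends on 5MPCA building up.

The analyst should therefore process the three supernatants identically, include an LB blank, and extract the same narrow mass window from each run. If the peak is present in the parent, lost in the mutant and restored at the same retention time by complementation, it should be reported as pyocyanin.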